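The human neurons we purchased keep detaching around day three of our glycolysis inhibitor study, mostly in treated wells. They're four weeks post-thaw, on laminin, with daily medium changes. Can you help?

My best bet is that the inhibitor weakens the neurons' grip and the daily medium changes then pull them off. Four-week-old human neurons lift easily, especially on laminin alone. These are the causes I'd consider, in order:

1. Feeding is dislodging stressed cells. This usually looks like a sheet peeling from the edge or pipetting spot. Switch to half changes every two to three days if drug stability allows, keeping the inhibitor at its final concentration. Pipette warm medium slowly down the wall and avoid vacuum aspiration.

2. The dose is killing them, and they detach afterwards. Beaded neurites and shrunken somata before lifting point this way. Try a half and a quarter of the dose, or finish at 48 hours. Check your medium's glucose too, since a competitive inhibitor such as 2DG hits much harder in BrainPhys (2.5 mM) than in Neurobasal (25 mM).

3. The coating is failing. Suspect this if controls are also clumping, with taut bundles between clusters. For existing plates, add 1 to 2 µg/ml laminin to the medium weekly. For new ones, use 0.01% poly-L-ornithine or about 0.1% PEI, rinse thoroughly, then apply 10 to 20 µg/ml laminin.

To tell these apart, run vehicle, full dose and half dose under both your current and the gentler feeding schedule, with three wells each. On days two and three, add calcein AM and PI to spare wells without washing, and photograph the same fields before and after feeding. Live cells lifting means an adhesion problem, while PI uptake before lifting means toxicity. Match the vehicle across wells, keeping any DMSO at or below 0.1%.

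If they still lift, take your readout at 48 hours, or grow the next batch with astrocytes, which anchor neurons well but contribute their own metabolism. When fixing, add an equal volume of 8% PFA directly to the medium, since washes can strip a layer that survived the whole experiment.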